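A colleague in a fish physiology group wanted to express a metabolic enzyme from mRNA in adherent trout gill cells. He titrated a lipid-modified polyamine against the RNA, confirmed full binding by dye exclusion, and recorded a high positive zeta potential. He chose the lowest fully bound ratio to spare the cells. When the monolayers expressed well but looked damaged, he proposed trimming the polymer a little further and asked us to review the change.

Trimming could make matters worse. These carriers can aggregate at low ratios despite full binding and high charge, and the aggregates probably sink onto cells, boosting expression and toxicity together. He should first size his complexes after the normal incubation, alongside ones with twice and four times the polymer. If his are micron-sized, he should remix the identical composition near pH 5.4, with buffer-only and polymer-only controls. Smaller particles and healthier cells would implicate aggregation, which cannot be assumed for gill cells. A higher, dispersed ratio is then the first remedy to try.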